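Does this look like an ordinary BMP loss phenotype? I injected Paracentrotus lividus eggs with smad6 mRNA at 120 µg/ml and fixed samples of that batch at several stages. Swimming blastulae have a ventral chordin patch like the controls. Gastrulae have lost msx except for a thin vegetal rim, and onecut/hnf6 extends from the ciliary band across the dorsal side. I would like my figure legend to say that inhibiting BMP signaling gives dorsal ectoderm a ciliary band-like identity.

Yes, that reading is sound. Smad6 becomes misleading when there is enough of it to suppress the response to Nodal as well, which in this species happens above roughly 220 µg/ml. Your embryos received far less, and the same batch expresses chordin normally. Since chordin is a direct Nodal target, that concern does not apply here.

You can therefore interpret them as you would BMP2/4 or Alk3/6 morphants. BMP normally activates msx and keeps ciliary band genes out of the dorsal ectoderm. With that signal inhibited, msx disappears and onecut/hnf6 occupies the dorsal side, while Nodal continues to exclude it from the ventral side. The vegetal rim is no reason to inject more, because some dorsal gene expression survives there after BMP knockdown too.

Show each stain beside its stage-matched control, in the same orientation, and state the concentration. A suitable legend would be: "Inhibition of BMP signaling by smad6 mRNA (120 µg/ml) suppresses msx and expands onecut/hnf6 into the dorsal ectoderm, while ventral chordin is retained."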